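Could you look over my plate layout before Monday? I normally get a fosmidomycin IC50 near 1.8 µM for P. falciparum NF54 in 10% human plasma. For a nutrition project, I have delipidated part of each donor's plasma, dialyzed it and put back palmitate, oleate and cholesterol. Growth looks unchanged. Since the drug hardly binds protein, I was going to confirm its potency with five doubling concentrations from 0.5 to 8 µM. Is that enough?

Go lower, because your new IC50 could be near 0.6 µM. Protein binding is only one route to a shift: drug-treated parasites also scavenge a protective lipid, probably geranylgeraniol, from 10% plasma, and your supplements won't replace it. Try doubling concentrations from about 0.04 to 9.6 µM. The threefold drop is only a provisional estimate, so run each donor's whole plasma alongside, centered on 1.8 µM, and divide its IC50 by the delipidated one. Expect some salvage to persist after stripping. Switching to lipid-rich albumin wouldn't eliminate it either.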